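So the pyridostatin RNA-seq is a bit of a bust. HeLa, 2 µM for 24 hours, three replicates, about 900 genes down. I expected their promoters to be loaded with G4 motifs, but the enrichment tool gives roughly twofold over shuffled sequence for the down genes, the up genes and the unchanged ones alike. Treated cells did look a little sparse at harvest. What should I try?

My best bet is that the shuffled background is hiding any difference. Human promoters generally beat shuffled sequence for G4 motifs, so twofold everywhere says little about pyridostatin. I'd work through these in order.

1. Compare down genes directly with unchanged genes matched for promoter GC content, CpG island status and baseline expression. Count motifs within 500 bp of the start site, keeping strands separate. Repeat with published G4 ChIP or CUT&Tag peaks, ideally from HeLa, since most motifs aren't detectably folded in cells.

2. Check for secondary effects. Pyridostatin causes DNA damage and cell cycle arrest, which fits your sparse cultures. Run Hallmark GSEA, and if E2F and G2/M targets dominate the decrease, repeat the comparison without them.

3. Look beyond promoters. Pyridostatin also causes damage within transcribed genes, so test whether gene body motif density predicts fold change, adjusting for length and GC content.

These take about a day with your existing data. If they show only arrest, treat for 2, 4 and 8 hours at 1 and 2 µM alongside vehicle, checking cell counts and γH2AX. Use intronic qPCR on a few down genes and SRC, a reported target, then sequence the earliest responsive condition. SLAM-seq or TT-seq is worth considering there, because existing mRNA masks early transcriptional changes.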